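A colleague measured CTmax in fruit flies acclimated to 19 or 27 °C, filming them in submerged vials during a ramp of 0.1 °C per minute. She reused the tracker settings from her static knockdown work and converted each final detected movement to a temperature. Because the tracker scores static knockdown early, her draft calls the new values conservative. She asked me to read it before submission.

The word "conservative" should go, because these values are more likely inflated. With a static noise threshold on a ramp, false detections after coma probably outweigh missed twitches. One bubble twenty minutes late would add 2 °C. That tendency is not established for every rig, so she should measure it. She needs to reset the threshold using dead flies filmed through the full ramp, score a subset of both acclimation groups by eye, and calculate automated minus manual CTmax for each. Meanwhile, she should report the values as relative.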